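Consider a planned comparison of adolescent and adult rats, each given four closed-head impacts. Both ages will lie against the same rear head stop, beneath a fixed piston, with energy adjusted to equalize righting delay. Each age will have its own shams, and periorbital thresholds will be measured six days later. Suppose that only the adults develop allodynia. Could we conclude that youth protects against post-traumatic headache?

Baseline sensitivity may vary with age, but separate shams allow for that.

The harder problem is that one fixed geometry serves bodies of different sizes, so the stimulus reaches different anatomy. An overall measure of severity can conceal this, because a particular pathway may depend on location when the overall response does not. With the back of the head fixed, the piston will land relatively farther forward on the shorter adolescent skull. A difference in placement could then be credited to youth.

The conclusion would therefore be premature. In adult male mice, repeated impacts over bregma cause periorbital allodynia, but the same impacts some 5 mm anterior leave thresholds near sham. Righting is similarly delayed either way, so matching it cannot establish an equivalent headache stimulus. The mouse evidence is sparse, and whether the smaller shift in these rats matters must be checked.

Locate bregma from external landmarks for each age, adjust the stop accordingly, and confirm contact by inking the piston. Pilot sham, bregma and original-position groups, holding energy constant within each age. Protection becomes a credible interpretation if adolescents still lack allodynia when both ages are struck over bregma.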